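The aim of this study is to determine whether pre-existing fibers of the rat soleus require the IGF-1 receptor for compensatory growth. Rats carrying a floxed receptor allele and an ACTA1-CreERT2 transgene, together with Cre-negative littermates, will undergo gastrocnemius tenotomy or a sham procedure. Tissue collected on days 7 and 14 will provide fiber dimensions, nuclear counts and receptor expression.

The primary analysis will include only animals given tamoxifen on days −18 to −14 and never afterward. Later exposure could also remove the receptor from differentiating satellite cell progeny, which activate ACTA1, making defective fusion indistinguishable from a requirement in the original fibers.

We will compare the overload-induced gain in fiber cross-sectional area between genotypes, using embryonic myosin on day 7 to recognize new fibers. Deletion efficiency (e) will come from unoperated muscle. No rat will be excluded for expressing the receptor after tenotomy, since fusion is expected to restore some transcript. We will map that expression by in situ hybridization and report the intact myonuclear fraction as 1 − e × N0/N1, with N0 and N1 denoting nuclei per fiber after sham surgery and tenotomy. A null result accompanied by substantial restoration will be classed as inconclusive.

The rationale derives from limited mouse work that is inconsistent between groups. A pilot will therefore examine sorted myogenic cells, including the differentiating fraction, on day 5. Tamoxifen-dependent recombination there will trigger a longer washout.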